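Skimming a draft bacterial genome, I might conclude that the organism lacks half its transfer RNA genes. In fact, these genes cluster in repeats that short unpaired reads cannot span, so they vanish during assembly, however deep the sequencing. I take from this that a recovered collection reflects the method's preferences as well as the source.

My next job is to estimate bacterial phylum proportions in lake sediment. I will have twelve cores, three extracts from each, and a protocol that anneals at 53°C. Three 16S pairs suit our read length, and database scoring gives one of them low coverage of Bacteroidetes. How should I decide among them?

I too will be counting after a selective step, with PCR in place of assembly and phyla in place of gene classes. But I can roughly list an assembly's casualties from a reference, and that remedy may not transfer. Read shares depend on competitors. In soil, a supposedly ill-covered phylum can come out overrepresented, perhaps because mild annealing tolerates mismatches. For sediment this is only a suspicion, but I could end up calling an inflated figure conservative.

So I won't take the direction of bias from predicted coverage. I'll calculate weighted scores and straight mismatch counts, noting that the latter may fit sequencing better. I'll then sequence one replicated set of extracts with every pair, and assay it by qPCR for total bacteria, Bacteroidetes and the dominant groups. Ratios of read share to qPCR share should expose both overshoots and shortfalls, and I'll favour the pair that minimises them.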